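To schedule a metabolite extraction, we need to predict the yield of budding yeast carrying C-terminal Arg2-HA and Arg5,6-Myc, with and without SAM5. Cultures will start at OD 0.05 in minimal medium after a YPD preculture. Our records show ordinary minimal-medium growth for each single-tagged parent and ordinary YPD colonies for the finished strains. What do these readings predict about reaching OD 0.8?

Growth requires imported or synthesized arginine. YPD supplies it, so those colonies reveal nothing about synthesis. Each parent shows only that one tag is tolerated. Together, these tags can cause auxotrophy, although cleavage should spare Arg2's kinase partner. Deleting SAM5 can change which pair fails. Therefore neither parents, binding partners nor another genotype predicts yield.

Measure it in washed untagged, single-tagged and double-tagged cells of both backgrounds, with and without 1 mM arginine. Each generation doubles OD, so doublings = log2(final OD / starting OD). You need four. Stores might provide one or two, so redilute to confirm continued growth.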